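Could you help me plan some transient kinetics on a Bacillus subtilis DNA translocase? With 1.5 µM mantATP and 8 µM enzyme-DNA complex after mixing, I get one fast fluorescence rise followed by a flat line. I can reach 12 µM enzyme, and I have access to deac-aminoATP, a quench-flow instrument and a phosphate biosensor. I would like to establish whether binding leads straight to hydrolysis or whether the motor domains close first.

Start with the diphosphates, because your flat line could conceal two opposing signals. Closure may brighten the label while departing product dims it. If cleavage and release quickly follow closure, both changes share one rate.

Their net amplitude is roughly fD × ΔFD − fT × ΔFT, where f is the fraction bound and ΔF is the enhancement over free nucleotide, for the diphosphate (D) and initial triphosphate (T) complexes. Even a product with 1.5 times the enhancement gives no phase if its occupancy is two-thirds as high.

1. Measure mantADP and deac-aminoADP binding to enzyme-DNA at several concentrations. Fit kobs = kon[diphosphate] + koff and calculate Kd = koff/kon. Intercepts are imprecise, so verify koff by displacement with unlabeled ADP. Km is no substitute.

2. Calculate fD ≈ [E]/([E] + Kd). At 12 µM after mixing, you need a Kd of 3 µM or less to hold 80% of the product.

3. Take the analog with the higher retention, provided it is hydrolyzed and binds several times faster than the following step. This choice matters most. Run it with 12 µM enzyme and saturating DNA. Your 1.5 µM nucleotide comfortably preserves the required four- to fivefold enzyme excess.

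4. Repeat the shot with its diphosphate. Reaching the same final fluorescence supports the reaction ending in that product complex.

5. Time cleavage by quench-flow and phosphate release with your biosensor. If both match a slow fluorescence phase, the limiting step could still be either cleavage or something earlier.

6. Settle the order with identically labeled ATPγS, after confirming that it stays essentially intact throughout the recording. A surviving slow phase supports a change before cleavage. Its rate should plateau as enzyme increases, and it should remain with a single-isomer label.

A phase seen with only one dye would not prove masking, since dyes can sense different movements. Report the rates as belonging to that analog. If neither product stays bound, include release in your model and leave closure an open question.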